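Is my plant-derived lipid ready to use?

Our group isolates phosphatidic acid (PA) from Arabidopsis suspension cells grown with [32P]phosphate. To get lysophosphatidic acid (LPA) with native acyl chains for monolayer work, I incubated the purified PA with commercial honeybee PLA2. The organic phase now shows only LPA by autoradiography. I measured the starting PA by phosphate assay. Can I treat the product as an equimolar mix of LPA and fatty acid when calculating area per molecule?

Best answer: That ratio needs checking, because your monolayer will include lipids that autoradiography misses. Honeybee PLA2 preparations sometimes take LPA on to monoacylglycerol, which has no 32P but still occupies surface area. The detached phosphate partitions into water and never reaches your plate. Phosphatase contamination is the likely explanation, although it is unproven and I know of no figure for plant PA.

Start by separating some extract in hexane/diethyl ether/acetic acid, 60:40:1. Stain with primuline and compare it with monoacylglycerol, diacylglycerol and fatty acid references.

Next, incubate fresh aliquots with and without PLA2. Count what went in and what each phase contains, resolving aqueous phosphate from LPA chromatographically. The enzyme-dependent phosphate counts divided by input counts give f. Assuming all PA went via LPA, the ratio of LPA to monoacylglycerol to fatty acid is (1 − f):f:1 before extraction.

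For area measurements, I would recover the LPA from a preparative plate, verify it by staining and assay its phosphate. You will then know how many molecules you are spreading.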